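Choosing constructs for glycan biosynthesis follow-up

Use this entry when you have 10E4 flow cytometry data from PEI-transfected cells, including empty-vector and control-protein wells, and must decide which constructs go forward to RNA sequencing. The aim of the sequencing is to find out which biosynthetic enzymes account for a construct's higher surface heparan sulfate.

1. Retest hits and controls with Lipofectamine beside PEI before sequencing. PEI depletes surface heparan sulfate, so a protective protein can outstain equally dosed controls without any extra synthesis.
2. Include untreated cells, and require the lipid empty-vector well to match them. Otherwise, change the delivery method, because that baseline is also disturbed.
3. Advance constructs that exceed controls and untreated cells with both reagents. Label PEI-only recovery toward baseline as PEI-dependent, since there may be no increase for enzymes to explain. Protection is thinly documented, so check each hit.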